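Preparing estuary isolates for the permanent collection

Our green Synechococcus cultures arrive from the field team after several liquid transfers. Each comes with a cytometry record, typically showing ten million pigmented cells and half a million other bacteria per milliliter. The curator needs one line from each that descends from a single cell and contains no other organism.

1. Pour 0.3% low-melting-point seawater agarose containing Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate, mixing in 100,000 live Henriciella/mL at 35°C. Solitary cyanobacteria often need helpers, which is why liquid dilution recovers few.
2. Place a 0.2 µm polyethersulfone filter on the set gel just before use. It keeps helpers below while chemicals cross, and late placement speeds drying.
3. Dispense 10 µL spots at 500, 250 and 125 cyanobacteria/mL, so that founders land separately.
4. Leave plates open under laminar flow for 30–60 minutes, until entirely dry. Never shorten this step. Contaminants swim in wet spots, as they probably do in ordinary pour plates.
5. Seal and grow upright for four to six weeks, avoiding bottom heat, which causes condensation.
6. Count colonies. The weakest dilution should average about 1.25 per spot, with 29% blank. A large shortfall leaves clonality unproven.
7. Pick many from that dilution, since some will be contaminated. Require clear marine broth after three days and no chlorophyll-free SYBR-stained cells, rechecking after scale-up. Some strains will resist purification.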